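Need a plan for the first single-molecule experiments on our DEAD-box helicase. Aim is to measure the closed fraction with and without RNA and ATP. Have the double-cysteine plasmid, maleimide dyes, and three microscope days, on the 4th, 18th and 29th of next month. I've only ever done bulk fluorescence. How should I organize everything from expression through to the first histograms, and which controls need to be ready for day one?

Aim to have protein purified and tested a week before the 4th, and label it a day or two before the session. Use the 4th for setup and first histograms, the 18th for the full comparison, and the 29th for an independent prep.

Start expression now, after checking for exposed native cysteines. Purify by affinity, heparin and gel filtration, using high salt washes to remove bound RNA (A260/A280 should be near 0.6). Reduce, desalt into thiol-free buffer at pH 7.2, and label about 50 µM protein with a two- to threefold excess of each dye for two hours. Quench, remove free dye, keep a portion dark on ice, and flash freeze the rest in single-use aliquots with 10% glycerol. Confirm that RNA-stimulated ATPase activity resembles wild type.

For day one, bring buffer blanks, donor-only and acceptor-only protein, and two DNA FRET standards for calibration, which the facility may lend you. Ask for alternating excitation and help with analysis. Measure at 50 to 100 pM in BSA-coated chambers, collecting a few thousand bursts over 20 to 30 minutes.

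Compare protein alone, with RNA, with ATP, and with both, starting at 2 mM ATP, 5 mM magnesium and 10 µM RNA. Include RNA plus ADP and beryllium fluoride as a closed reference, because closure during ATP turnover can be too brief to populate visibly. If that reference doesn't shift, check RNA binding, then reconsider your sites before the 18th.

Freezing can give a labeled protein spurious high FRET that would count as closed. Yours may be unaffected, but check each thawed aliquot without ligands against the never-frozen histogram, and label afresh if that fraction grows.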